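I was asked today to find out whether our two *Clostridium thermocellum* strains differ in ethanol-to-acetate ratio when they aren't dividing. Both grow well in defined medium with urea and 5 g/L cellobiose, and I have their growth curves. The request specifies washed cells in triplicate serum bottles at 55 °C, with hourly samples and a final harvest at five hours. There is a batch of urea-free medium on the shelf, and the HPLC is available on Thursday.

The usual way to stop growth is to leave out nitrogen, and its weakness in this organism is that fermentation eventually suffers too. After about a day it slows, and it can stop with around half the cellobiose unused. Pyruvate-forming enzymes may need ammonium as an activator, although that explanation is unproven. For a run of several days, I would keep the urea, drop the sodium sulfate and lower cysteine to 0.01 g/L.

But my last sample comes at five hours, long before that stall is expected. Sulfur limitation would also mean waiting through a doubling before I could begin measuring. I'll use the urea-free medium.

First I'll harvest both strains at the same stage of growth and wash them anaerobically, so that little nitrogen carries over. I'll resuspend them at matching densities, around OD600 0.6 to 0.7, with the normal sulfate, cysteine and cellobiose.

Each strain also needs a bottle with urea, to show that the washed cells can still grow, and a urea-free bottle without sugar, to show what comes from stored glycogen.

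At every sampling I'll read the OD and save supernatant for cellobiose, glucose, ethanol, acetate and lactate. Only intervals with a flat OD will count as non-growing.

The ratio they want is moles of ethanol formed divided by moles of acetate formed over those intervals. For yields, I'll divide each product by fermented cellobiose, meaning moles consumed less half the moles of glucose released. For specific rates, I'll divide the product formed per liter by biomass concentration and interval length.

Finally, I'll confirm that sugar is still falling and products are still rising in the last hour. Then I'll compare the strains across replicates and label the results as five-hour measurements on nitrogen-deprived cells.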